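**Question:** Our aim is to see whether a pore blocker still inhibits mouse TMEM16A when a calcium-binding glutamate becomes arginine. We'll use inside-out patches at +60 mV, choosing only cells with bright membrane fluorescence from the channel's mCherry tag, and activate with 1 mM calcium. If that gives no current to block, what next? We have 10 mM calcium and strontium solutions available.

**Best answer:** Most people would blame transfection, but your fluorescent tag rules that out.

What concerns me is that your fallbacks need the same impaired step as your first attempt. Such tests can keep agreeing without telling you anything new. When starvation delays a tethered reporter of protein export, for instance, trying more cargoes on that tether can't prove a transport defect, because release itself may be slow.

Your bottleneck is the binding site, where mutations hurt strontium as well as calcium. After three failures you might abandon a usable construct.

Go instead to the activator that these mutations spare most, which is cadmium. Its thousandfold disadvantage against calcium on wildtype doesn't carry over: it opens mutants that 10 mM of either ion cannot, and needs no introduced cysteine.

After calcium, apply 10 mM CdCl₂ in 140 mM NaCl and 10 mM HEPES, pH 7.2, omitting chelators. Check washout and untransfected patches. If you get current, don't assume it is maximal, and test your blocker on mutant and wildtype in that same cadmium solution.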